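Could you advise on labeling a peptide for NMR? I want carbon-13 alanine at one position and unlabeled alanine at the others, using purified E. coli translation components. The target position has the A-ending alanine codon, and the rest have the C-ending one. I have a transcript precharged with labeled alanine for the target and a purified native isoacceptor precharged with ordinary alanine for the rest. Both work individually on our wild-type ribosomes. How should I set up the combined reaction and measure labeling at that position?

Label occupancy reflects a contest between tRNAs, and a mismatched native one can beat a matched transcript. Your native isoacceptor could therefore dilute the label at the A-ending codon.

Replace it with a transcript too, and switch to hyperaccurate S12 ribosomes. These reject third-position G:A pairing (anticodon base first), but tolerate C:A and expanded reading by uridine 5-oxyacetic acid, so evenly matched tRNAs remain the safest starting point.

Charge the transcripts separately with your two alanines. Derivatize some of the pool, digest it with nuclease P1, and check for equal charged amounts by mass spectrometry. Translate a single-site reporter for each codon with about 5 µM of each tRNA for 30 minutes at 37 °C, without free alanine or its synthetase.

Your products lie within four daltons, so subtract natural isotope overlap before calculating occupancy as heavy/(heavy + light). If each codon has the intended dominant reader, confirm the product mass from a template containing both.

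This advice extrapolates from leucine and valine, and some sharing may persist, so run these reporters before committing to an NMR batch.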